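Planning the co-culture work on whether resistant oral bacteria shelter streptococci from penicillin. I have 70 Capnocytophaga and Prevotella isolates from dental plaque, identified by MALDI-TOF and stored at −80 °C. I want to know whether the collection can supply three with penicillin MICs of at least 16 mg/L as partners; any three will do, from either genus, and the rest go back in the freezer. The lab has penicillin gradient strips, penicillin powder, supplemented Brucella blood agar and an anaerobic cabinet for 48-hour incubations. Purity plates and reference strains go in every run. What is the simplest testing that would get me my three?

I only need three, so the effort depends mostly on how many vials I have to revive before finding them. Beta-lactamase production is common in oral Prevotella and Capnocytophaga, although not every producer will reach 16 mg/L. If one isolate in four qualified, a dozen would yield three on average, and at one in ten I would need about thirty. Those rates are guesses, but either would leave much of the collection untouched.

The powder makes it tempting to spot all seventy onto a few plates at 8 mg/L, since growth there should mean an MIC of at least 16. But what happens to that penicillin over 48 hours? Strong producers will destroy it in the surrounding agar, and susceptible neighbours could then grow through the very sheltering I intend to study. I could space the spots and confirm the hits, but by then I would have revived everything, poured special plates and still used strips. With one isolate per plate, any drug destruction is that isolate's own doing.

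Would a strip be accurate enough? Both the usual ranges cover 16 mg/L. A heavy inoculum carries extra enzyme and can inflate the reading, but an ordinary standardised suspension deals with that. Strips can also differ from dilution testing by a doubling step, which matters only near my cutoff, and I am free to favour the highest readings.

Poor growth could make a resistant isolate look susceptible, especially with Capnocytophaga, which needs carbon dioxide. Supplemented Brucella blood agar and the usual cabinet gas mixture should suit both genera, though, and a failed lawn will be obvious. Missing one good candidate costs little when any other can replace it.

I'll revive about twelve, test each on its own plate with a penicillin strip, and read at 48 hours, opening another batch only if I am short. I'll stop at three clear qualifiers. I think one or two rounds will probably do it, and the powder can stay on the shelf.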